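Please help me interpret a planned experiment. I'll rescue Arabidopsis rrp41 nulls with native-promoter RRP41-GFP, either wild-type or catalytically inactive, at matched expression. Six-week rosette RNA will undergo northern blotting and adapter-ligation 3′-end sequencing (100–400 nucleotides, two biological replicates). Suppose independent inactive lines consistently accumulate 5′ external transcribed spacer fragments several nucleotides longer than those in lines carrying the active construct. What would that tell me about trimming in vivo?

A fragment's steady-state 3′ end marks where shortening pauses before the RNA is processed further or destroyed. Such intermediates probably last roughly minutes to hours, whereas the plants grow for about a thousand hours with no native RRP41, so the pool reflects ongoing metabolism by the introduced protein. A shift of roughly five nucleotides on a fragment of 150–200 is about 3%. That is marginal on many northern blots but readily resolved by sequencing, and it lies well inside the 100–400 nucleotide window.

One concern is that GFP, at about 27 kDa on a core of roughly 300 kDa, or transgene expression could alter exosome function. However, both constructs carry the same tag, at matched levels, in the same null background. To create the difference, the tag would have to affect the inactive protein selectively, which is unlikely given that both rescue lethality. Agreement among independent lines also argues against insertion effects.

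A second possibility is that the extra nucleotides are added tails, since exosome substrates often acquire a few adenosines or uridines, comparable in length to this shift. Adapter-ligation reads settle this directly: bases matching the spacer indicate incomplete trimming, while untemplated bases should be scored separately. Tailing could accompany a trimming defect, but it cannot explain a shift in the templated end.

With the ends mapped this way, the result would show that RRP41's catalytic activity contributes to trimming these spacer fragments in vivo, most simply by removing the last few nucleotides itself. Other nucleases, such as RRP44 or RRP6L2, evidently do not fully compensate at this step, although they may perform most of the overall degradation. The size of the shift gives the net trimming that depends on RRP41, but does not measure its rate or its share of total spacer turnover.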